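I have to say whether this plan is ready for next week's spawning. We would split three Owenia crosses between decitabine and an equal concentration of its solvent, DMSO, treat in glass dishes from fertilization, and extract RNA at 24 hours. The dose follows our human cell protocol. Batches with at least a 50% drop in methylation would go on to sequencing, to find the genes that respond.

Solvent effects don't trouble me, as the controls get just as much DMSO.

What I keep returning to is that both the treatment and the pass mark come from another system. A drug that is effective and tolerable in one organism may be weak or lethal in the next, and I know of no way to predict which. Human cells are our only warrant here, and in Owenia decitabine blocks the first division. We would have no larvae to extract.

Could I just swap analogs? At 10 µM, 5-azacytidine kills these embryos or stops gastrulation with no detectable demethylation. Zebularine at 50 µM leaves patterned, mostly small larvae, but takes methylation down by only about 4%, so our pass mark would discard a usable treatment.

The plan isn't ready, then. I can't choose a cytidine analog by reputation, so I'll run zebularine at 10, 25, 50 and 100 µM alongside 5 µM GSK-3484862, a non-nucleoside inhibitor that is effective in Nematostella though unproven in annelids. I'll measure methylation by shallow enzymatic methyl sequencing in three crosses with paired controls. In place of the 50% rule, I'll accept the lowest dose giving a repeatable loss with gastrulation and body plan intact, and calculate the number of crosses from that loss.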